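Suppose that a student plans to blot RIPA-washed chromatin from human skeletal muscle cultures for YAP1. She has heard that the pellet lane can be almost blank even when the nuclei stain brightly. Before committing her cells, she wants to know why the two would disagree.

In these cells, RIPA extraction carries YAP1 out of the DNA pellet. A loose hold on chromatin is a possible cause, but remains unproven. Crosslinking with DSP prevents the loss, although it may also capture unbound molecules.

Ordinary fractionation recovers nuclear YAP1 in several cell types and suits questions of location. Laboratories' results vary, so she should verify it by immunofluorescence, trying DSP if visibly nuclear protein blots as soluble. For her RIPA pellets, she should treat intact cells with 1 mM DSP for 30 minutes, quench with Tris, and then lyse.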